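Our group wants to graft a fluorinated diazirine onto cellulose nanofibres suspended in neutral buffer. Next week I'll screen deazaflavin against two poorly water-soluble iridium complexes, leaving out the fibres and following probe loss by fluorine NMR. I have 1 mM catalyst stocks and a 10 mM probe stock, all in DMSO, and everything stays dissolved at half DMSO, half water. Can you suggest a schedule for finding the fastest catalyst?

Give deazaflavin its own series in PBS. Blue light makes it oxidise DMSO to dimethyl sulfone, a reaction that shortens its working life. A screen run entirely in your mixture could reject a catalyst that would do well in your fibre suspension.

On the first day, dilute 10 µL of probe stock and 10 µL of deazaflavin stock into 980 µL of pH 7.4 PBS per vial, leaving just 2% DMSO. Prepare all three catalysts at matching concentrations in your half-DMSO mixture too. Purge the sealed vials with argon for 10 minutes, then give them 1, 2, 5 or 15 minutes at 450 nm. Keep unlit controls.

On the second day, spike with 100 µM 4-(trifluoromethyl)benzoic acid and measure the probe-to-standard integral ratio, R. With R₀ from the unlit control, the percentage consumed is 100 × (1 − R/R₀). Judge deazaflavin by its PBS curve. The solvent effect is only roughly known, and your two deazaflavin curves will show its size for this probe.

Finish the week by checking actual grafting in aerated buffer, because probe loss does not guarantee attachment.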